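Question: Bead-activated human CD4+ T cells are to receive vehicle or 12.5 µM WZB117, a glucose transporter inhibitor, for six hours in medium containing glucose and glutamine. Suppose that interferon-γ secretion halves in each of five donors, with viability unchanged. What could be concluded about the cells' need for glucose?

Model answer: The inference depends on a single reagent at a single concentration. Any side action on the readout is then booked to the intended action. Thus peroxide, meant to link two cysteines in an ion channel, can also reduce current through a lone cysteine and make the link seem more influential.

Here, impaired respiration could masquerade as glucose dependence, even in living cells. The result would show only that WZB117 reduces secretion.

A nonlethal dose need not be selective. Oxygen consumption can drop from 1 µM, probably off-target, although glycolysis is abolished only near 100 µM. Because reports conflict, titrate across that range, measuring respiration before adding glucose and acidification afterwards. Quite possibly no dose will block glycolysis and spare respiration. The claim then requires glucose withdrawal and add-back, or galactose substitution.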